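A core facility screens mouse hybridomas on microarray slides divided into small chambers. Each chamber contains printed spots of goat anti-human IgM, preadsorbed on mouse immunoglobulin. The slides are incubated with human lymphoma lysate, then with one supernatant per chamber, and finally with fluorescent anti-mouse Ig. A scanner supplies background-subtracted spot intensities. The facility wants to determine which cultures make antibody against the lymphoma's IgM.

Fluorescence arises when mouse antibody stays on a spot, which can happen by two routes. It can bind the captured antigen, or, if it is IgM, the printed serum can bind it. Preadsorption may leave the second route open, probably because the adsorbent contains little μ chain.

Let G be antigen-bound IgG, M be antigen-bound mouse IgM, and X be mouse IgM held by the serum. Below saturation, the intensity is roughly S = aG + b(M + X), where a and b are detection efficiencies. A large S is therefore possible with G and M both zero. Subtracting a medium blank leaves X untouched.

To isolate G, make b zero by probing a duplicate slide with fluorescent protein G. This gives P = cG + F, where c is its efficiency and F is its binding to intact goat IgG. Printing F(ab')2 capture antibody removes F.

Select cultures with lysate-dependent S and P, and confirm them on purified antigen and cells. Since c can be small, isotype those showing S alone. Measuring M requires directly printed antigen.

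Direct evidence about X is scant, so estimate it for each lot by applying irrelevant mouse IgM without lysate.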